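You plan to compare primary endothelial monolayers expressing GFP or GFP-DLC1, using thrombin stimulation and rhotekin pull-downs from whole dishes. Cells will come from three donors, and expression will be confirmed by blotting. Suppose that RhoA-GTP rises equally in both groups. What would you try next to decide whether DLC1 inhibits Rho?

Model answer: Each band lumps together several pools, and a strong effect on one can vanish among the others. Similarly, fitting all of a person's movement errors at once lets the early learning trials mask the correction rate reached later. Here, active RhoA elsewhere in the cell would mask inhibition beside the substrate, so further pull-downs would repeat the false negative.

Endothelial DLC1 can prevent activation at the basal membrane even when total RhoA-GTP is unaffected. I would next image that membrane by total internal reflection fluorescence (TIRF), using the relocation sensor dT-2xrGBD to detect endogenous active Rho. I would add a catalytically dead control and compare signals 2 minutes after thrombin, each divided by its prestimulus mean. A rise in both controls but not with DLC1 would support local inhibition.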